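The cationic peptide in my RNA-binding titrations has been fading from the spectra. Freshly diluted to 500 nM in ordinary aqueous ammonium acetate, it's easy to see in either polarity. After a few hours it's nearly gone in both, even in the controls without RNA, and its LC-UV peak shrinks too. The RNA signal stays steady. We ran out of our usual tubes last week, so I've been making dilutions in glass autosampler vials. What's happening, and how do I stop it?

Your peptide is almost certainly sticking to the glass, whose negatively charged surface binds cations but repels RNA. The shrinking UV peak confirms loss from solution.

1. Switch to low-binding polypropylene tubes, tips and autosampler vials. Ordinary polypropylene is a reasonable stopgap.

2. Keep stocks at 100 µM or above and dilute just before use.

3. If losses persist, pre-rinse containers with spare peptide solution.

To check, hold 500 nM peptide in glass and polypropylene and compare LC-UV areas at zero and four hours. If both fade and new peaks appear, suspect proteolysis and make fresh buffer and stock.

Repeat the titrations made in glass, since the losses will probably have made binding look weaker than it is.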